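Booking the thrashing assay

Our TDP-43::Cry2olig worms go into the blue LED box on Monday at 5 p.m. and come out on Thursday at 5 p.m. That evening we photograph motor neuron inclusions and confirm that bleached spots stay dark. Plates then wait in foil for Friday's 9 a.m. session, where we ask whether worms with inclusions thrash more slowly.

1. Move illumination so that it ends on Friday at 9 a.m. Inclusions that remain immobile for six hours can still dissolve by about twelve, leaving mostly nuclear signal.
2. Score immediately, finish by 3 p.m., and image siblings. Bleaching cannot predict whether inclusions will still be there.
3. Count inclusions after 0, 1, 6, 12, 16 and 24 dark hours, subtracting unlit controls. Laboratories report mixed results, so check our strain. Take fresh worms each time, because imaging can reactivate Cry2olig.
4. Book future sessions before counts fall, since later sessions measure recovery.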